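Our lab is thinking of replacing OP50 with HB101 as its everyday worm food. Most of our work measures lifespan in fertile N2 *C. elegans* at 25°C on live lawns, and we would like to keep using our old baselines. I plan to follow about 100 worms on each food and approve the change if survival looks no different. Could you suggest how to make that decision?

Under your conditions, survival curves on HB101 and OP50 part early and come back together later, leaving mean lifespan about 15% longer on HB101. The change in mortality is concentrated before adult day 10. The customary logrank test allows later deaths to offset that difference, so it can return a nonsignificant result even though your baseline has moved substantially.

Here is how I would make the decision.

1. Decide what shift you could tolerate. If a 5% change in mean lifespan would affect your conclusions, write down a margin of ±5%, and express it in days.
2. Commit to the generalized Wilcoxon test as primary before you pick any worms. It gives most weight to the early deaths that distinguish these foods. Your software may call it Gehan-Breslow-Wilcoxon.
3. Divide one synchronized population between the foods, with several plates each in the same incubator. Move adults away from their progeny, score daily, and censor losses consistently.
4. Plot Kaplan-Meier curves and report both Wilcoxon and logrank, as the latter is better placed to catch a late effect. Include each food's Kaplan-Meier mean and the age when survival falls to 25%.
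5. Subtract the OP50 mean from the HB101 mean. Square the two standard errors, add them, take the square root and multiply by 1.96. Adding and subtracting this amount from the difference gives an approximate 95% confidence interval.
6. Repeat with independent worms and bacterial cultures. Treat the foods as interchangeable only if the replicated comparison puts the whole interval inside your margin. This is the deciding step, because failure to reach significance does not show that a shift is small.

You should expect HB101 to fail that standard. Keep OP50 for projects that depend on your old baselines, and introduce HB101 only in new projects with their own HB101 controls.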